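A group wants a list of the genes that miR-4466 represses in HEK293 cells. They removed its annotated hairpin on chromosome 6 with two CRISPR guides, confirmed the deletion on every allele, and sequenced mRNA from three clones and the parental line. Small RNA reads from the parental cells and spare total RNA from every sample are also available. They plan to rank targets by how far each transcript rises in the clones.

Mature RNA pools from every locus producing it. If the annotated gene supplies A and other sources supply B, deletion leaves B/(A+B). Genotyping cannot establish that B is zero: miR-4466 also matches transcribed ribosomal DNA, which older assemblies mostly omit. Nor does transcription prove that B is large, since those transcripts may never mature.

Therefore, search a telomere-to-telomere assembly with the mature sequence and treat hits as candidates. Laboratories' findings on ribosomal origin are mixed, so measure mature miR-4466 in clones and parents. Rank targets only if it has clearly fallen.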